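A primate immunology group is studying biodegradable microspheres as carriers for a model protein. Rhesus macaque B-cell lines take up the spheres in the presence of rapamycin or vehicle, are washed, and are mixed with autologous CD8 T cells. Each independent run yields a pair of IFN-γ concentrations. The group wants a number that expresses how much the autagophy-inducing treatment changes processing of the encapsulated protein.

Below saturation, approximate the signal as a product of uptake, processing and the coculture's general responsiveness. Let rapamycin multiply these by U, P and G. The drug-to-vehicle IFN-γ ratio is then

R(spheres) = U × P × G.

Reading this ratio as P requires U × G = 1. Yet G can fall below one despite washing and apparently normal viability, uptake and surface MHC-I. Thus, plan for a net decrease even when autophagy rises.

To estimate G, add minimal peptide, which bypasses uptake and processing:

R(peptide) = G.

Titrate both antigens to similar, subsaturating responses, since excess peptide can conceal suppression, and run both in every condition. Taking logarithms and subtracting gives

D = ln R(spheres) − ln R(peptide) = ln U + ln P.

Calculate D within each run and test its mean against zero. Because U remains, measure labelled-sphere uptake before assigning any difference to processing.

The cancellation assumes that G is equal in both arms. Evidence for suppression is sparse and comes from human lines, so use the peptide ratio to check whether macaque cells behave likewise.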